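A molecular biologist would naturally assume that a strong start codon is strong on any gene. In E. coli, however, strengths measured on one reporter can rise, fall and swap rank on another, probably because of RNA folding and alternative starts nearby. The table partly describes the reporter.

A plant physiologist might equally assume that the vacuole membrane is always the lightest. In Salicornia bigelovii shoots it is dense enough, possibly through its protein content, to pass through the sucrose layer meant to catch it.

The mechanisms are unrelated, but each expectation mistakes a local value for a constant.

**Worked case**

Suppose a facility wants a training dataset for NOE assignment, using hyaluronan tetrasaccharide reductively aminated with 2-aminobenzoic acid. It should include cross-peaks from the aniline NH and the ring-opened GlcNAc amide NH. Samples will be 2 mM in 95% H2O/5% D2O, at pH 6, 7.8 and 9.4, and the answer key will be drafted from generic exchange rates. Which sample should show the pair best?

The forecast uses values typical of one class for a member of another, so it will exaggerate their resemblance. The exchange rates stand where the codon table and the usual membrane density stood, and the linker is the unfamiliar gene or plant. The key would favor pH 7.8 and declare the amide lost at 9.4, dismissing the most promising sample.

Expect pH 9.4 to be best, with the amide still supplying restraints, although the lower values may give some too. This is known for one compound and cannot be deduced from the parallels. The likely explanation is that protonation drives aniline exchange well into alkaline solution, while this amide resists base unusually well.

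Before writing the key, record a 1D series from pH 6 to about 10 at the NOESY temperature, with extra points above 8.5. Collect the dataset where the limiting NH signal peaks. Include proton and carbon assignments at that pH and at pH 6, and present the conformation as valid near neutrality only if the two sets agree closely.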